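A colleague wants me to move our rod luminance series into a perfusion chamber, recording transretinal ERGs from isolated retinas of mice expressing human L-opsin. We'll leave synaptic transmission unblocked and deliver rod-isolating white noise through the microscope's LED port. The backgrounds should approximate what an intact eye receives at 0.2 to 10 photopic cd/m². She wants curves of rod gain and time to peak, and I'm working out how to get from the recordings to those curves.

My main concern is whether I'll be measuring the same waveform all the way up. In anaesthetized animals of this line, the rod-isolating impulse response becomes cone-like and inverted at about 2.5 to 10 cd/m². A peak finder would still give me a time, and I could mistake a switch of waveform for faster rod kinetics. What one lab sees here doesn't always match the next, and those luminances are at best a rough guide for a retina in a chamber. I need my own check.

First, I'll fix the electrode convention so that the traces have the same orientation as a corneal ERG, and calculate the isolating stimuli for the chamber's light path.

Next, in a few retinas, I'll run rod and cone stimuli twice each at the lowest and highest backgrounds, with equal mean intensity and chromaticity for each pair. I'll also record under steady light.

I'll cross-correlate each run with the excitation of the pigment it targets, leaving the sign intact, and put the steady records through the same code. A response counts if its impulse response repeats and rises out of that noise. An unpromising raw trace isn't grounds for discarding it.

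If the bright response is reversed, I'll add backgrounds to find the transition, with repeats at each. Classifying polarity ahead of peak finding looks like a good opening move. I'll calculate signed correlations with the dimmest rod response and with the negative of the cone response at that background. Squaring them would lose exactly what I'm looking for.

Whether a reversal reflected rod-cone circuitry, cones that weren't quite silent or something else, I couldn't treat its peak as an ordinary rod peak, so I can settle the reporting now. My colleague will get curves built from repeatable, normally shaped responses, with noise-level backgrounds marked undetectable and any reproducible reversals on a separate sheet.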